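One oxygen atom, supplied on nitrogen, turns up on carbon. I've been reading that this can happen to a quinoline N-oxide inside a protein crystal, probably through X-ray exposure, so that modeling the stock compound gives the wrong hydrogen bonds.

Similarly, PCR can produce a peak of spliced size from plant bZIP60 template that was never spliced, probably by miscopying a folded region. It looks like faint biological activity. Both measurements seem to manufacture part of what they report.

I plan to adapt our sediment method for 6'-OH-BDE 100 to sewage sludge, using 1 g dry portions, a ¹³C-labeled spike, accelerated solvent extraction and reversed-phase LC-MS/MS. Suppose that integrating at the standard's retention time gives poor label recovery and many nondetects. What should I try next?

I too would be applying energy before identifying a molecule, which can make altered material look like missing material. With the extractor in place of the beam, I might blame incomplete extraction and turn up the heat to no purpose.

In sediment, this extraction enhances conversion of both native and label into an unidentified, slightly earlier OH-pentaBDE. For sludge that's only a suspicion, so I'll compare an extracted sludge spike with a solvent standard. If I'm right, the earlier peak should grow in both channels. In that case it's former analyte and, unlike the PCR artifact, belongs in the total. I'll then locate the pair from each injection's labeled channel, confirm the coeluting native peaks, and sum parent and product per channel before forming the ratio.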